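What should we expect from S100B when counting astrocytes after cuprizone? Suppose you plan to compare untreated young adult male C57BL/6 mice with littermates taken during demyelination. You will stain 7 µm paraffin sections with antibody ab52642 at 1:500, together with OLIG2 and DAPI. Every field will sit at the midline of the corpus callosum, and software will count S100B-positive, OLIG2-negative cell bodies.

All of your fields are at the midline, where this protocol labels nearly all GFAP-positive cells in both untreated and demyelinating mice. Trouble arises in the lateral corpus callosum, where S100B can miss a third or more of those cells and GFAP is needed to detect them. You are not sampling there. Expect S100B to label some oligodendrocytes too, which your OLIG2 co-stain is there to exclude. Go ahead with the S100B count as planned, keep the field positions fixed, and report it as a midline result.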